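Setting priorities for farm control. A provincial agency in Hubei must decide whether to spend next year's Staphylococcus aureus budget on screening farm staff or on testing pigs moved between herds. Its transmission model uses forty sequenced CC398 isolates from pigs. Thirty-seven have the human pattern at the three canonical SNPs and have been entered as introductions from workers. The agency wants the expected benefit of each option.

Human-pattern SNPs in Chinese pigs may mark China's own animal-adapted CC398 lineage, so these entries could greatly overstate introductions from workers. Reclassify before modelling. Build a recombination-masked core-genome tree with international references and regional animal, worker and patient genomes, including methicillin-susceptible isolates. Count human-pattern isolates as regional livestock when they fall in a supported animal clade and lack a complete immune evasion cluster (scn, chp, sak). Expect support from tet(L) rather than tet(M). Leave unclear placements unresolved, then compare the options without treating that lineage as recent spillover from staff.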